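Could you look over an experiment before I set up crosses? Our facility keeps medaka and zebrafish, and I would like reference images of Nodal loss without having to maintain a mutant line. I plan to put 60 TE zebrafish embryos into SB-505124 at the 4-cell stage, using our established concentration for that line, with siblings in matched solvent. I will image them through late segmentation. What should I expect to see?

The appearance of Nodal loss carries over between fish species more dependably than the timing of treatment they tolerate, so I checked your species first. An early start is a concern in medaka, where a small amount of evidence shows that embryos can disintegrate if treated before blastula, for reasons still unclear. With medaka, or a similar fish lacking a protocol, I would have you wait until blastula.

Your embryos are TE zebrafish, and in that strain SB-505124 from the 4-cell stage reproduces the Nodal mutant phenotype. Expect loss of somites, severe defects of the central nervous system and frequent cyclopia. The solvent siblings should develop normally. Postponing treatment would only move you away from a schedule known to give the pictures you want.

Collect the eggs promptly so that you catch the 4-cell stage, and divide each clutch between drug and solvent. Keep both groups at your usual temperature, and photograph the eyes and trunk at matching stages in late segmentation. Set up the crosses and dose at the 4-cell stage as planned.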